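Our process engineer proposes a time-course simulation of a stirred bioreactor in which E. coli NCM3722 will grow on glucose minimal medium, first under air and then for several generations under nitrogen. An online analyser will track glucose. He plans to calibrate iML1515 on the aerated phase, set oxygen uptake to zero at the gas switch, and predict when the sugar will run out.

Calibration assigns the model's leftover ATP to maintenance, so his value will reflect aerobic growth. For this strain background in steady growth, it reaches around 70 mmol/gDW/h with air, against a nearly flat 20 without. Carrying it across the switch can exaggerate glucose consumption per gram of new cells.

Because laboratories disagree on the gap, he should first compare the model's minimum glucose uptake with a measurement from fast, settled anaerobic growth, fixing growth and succinate output. If they disagree, he should fit a separate slope and intercept at several anaerobic growth rates and use those for the nitrogen phase.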